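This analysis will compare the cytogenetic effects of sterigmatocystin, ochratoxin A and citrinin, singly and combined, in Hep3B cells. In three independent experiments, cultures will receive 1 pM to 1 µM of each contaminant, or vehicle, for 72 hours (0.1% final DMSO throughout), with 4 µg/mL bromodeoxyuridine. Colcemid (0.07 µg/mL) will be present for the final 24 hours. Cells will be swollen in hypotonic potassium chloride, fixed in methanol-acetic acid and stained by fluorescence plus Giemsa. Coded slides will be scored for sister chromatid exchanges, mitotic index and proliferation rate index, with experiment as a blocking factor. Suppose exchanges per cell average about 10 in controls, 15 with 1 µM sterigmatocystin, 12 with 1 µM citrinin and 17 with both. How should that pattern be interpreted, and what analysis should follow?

The pattern will be read as consistent with additive effects, with no indication of synergy or antagonism. Sterigmatocystin adds about five exchanges per cell and citrinin about two, so their sum above a baseline of 10 predicts the 17 observed. Citrinin's smaller increase will count as an effect only if its confidence interval supports one.

Bromodeoxyuridine itself induces some exchanges, but every culture receives the same concentration, so that contribution is included in the baseline. Treatment may also slow cycling, but exchanges will be scored only in second-division metaphases, recognized by their harlequin staining. The cells compared will therefore all have completed two rounds of labeling.

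Mean exchanges per culture will be analyzed in a factorial model containing sterigmatocystin, citrinin and their interaction, with experiment as a block. Replication comes from the three experiments, and individual metaphases are subsamples. Because Hep3B is aneuploid, exchanges will also be expressed per chromosome. The interaction contrast, 17 − 15 − 12 + 10, is zero and will be reported with its confidence interval to show how large a departure from additivity remains possible. A multiplicative model predicts 18, which three experiments are unlikely to distinguish from 17, so no mechanism will be inferred from the fit.

The same analysis will cover the other concentrations and the ochratoxin A combinations, with adjustment for multiple comparisons. Mitotic and proliferation indices will be reported alongside to show whether increased exchanges accompany slowed growth.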